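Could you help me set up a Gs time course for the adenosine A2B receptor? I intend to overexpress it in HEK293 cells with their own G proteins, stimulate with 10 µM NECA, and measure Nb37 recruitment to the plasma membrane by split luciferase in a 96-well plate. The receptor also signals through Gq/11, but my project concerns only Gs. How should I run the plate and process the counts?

Build the plate around a Gq/11 block. With this receptor, surface Nb37 recruitment includes a Gq/11-dependent signal, so a simple agonist-minus-vehicle curve would overstate Gs.

Pretreat one set of wells with 1 µM YM-254890 and a matching set with 0.1% DMSO for 30 minutes at 37 °C. Include the same additions in the substrate and agonist solutions, so the inhibitor remains throughout. Give each set NECA wells and vehicle wells, and check separately that the inhibitor abolishes a known Gq/11 response.

Read every 30 seconds, for 5 minutes before NECA and 30 minutes afterwards. Divide each well by its mean baseline, then subtract the vehicle trace from the same pretreatment. Overlay the complete curves, as a short early difference is easy to miss at an endpoint. The gap gives only a working estimate of the Gq/11 component, because the signals are not known to add simply.

Present both curves, mention that the block also removes any genuine Gq/11 influence on Gs, and use the YM-254890 curve as your Gs time course.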